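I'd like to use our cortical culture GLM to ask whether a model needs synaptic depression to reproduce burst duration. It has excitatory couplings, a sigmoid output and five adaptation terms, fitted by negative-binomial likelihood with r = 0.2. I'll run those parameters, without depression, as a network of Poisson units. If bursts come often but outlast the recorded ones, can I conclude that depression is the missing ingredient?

You would be blaming an omitted mechanism while also changing the fluctuations under which the model was fitted. In a system that can latch into a saturated state, fluctuations may themselves release the latch. Large values have little further effect, but several small ones together withdraw the drive.

Your fitted variance is λ + λ²/r, so its excess is concentrated where firing is high, reaching six times the Poisson variance at λ = 1. Poisson units lose many of the silent stretches that go with it. You could then add depression, shorten the bursts, and mistake a repair to your simulator for biology.

Frequent, overlong bursts are just what this sampler change produces by itself, probably because negative-binomial noise matters more for ending bursts than for igniting them. Refitting under Poisson creates a different problem, very sparse bursting.

Keep your parameters and multiply each λ by an independent Gamma(shape 0.2, scale 5) draw, fresh for every electrode and bin, before Poisson sampling. Compare free-running durations and intervals with the recording, and test depression as one candidate only if the excess remains.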